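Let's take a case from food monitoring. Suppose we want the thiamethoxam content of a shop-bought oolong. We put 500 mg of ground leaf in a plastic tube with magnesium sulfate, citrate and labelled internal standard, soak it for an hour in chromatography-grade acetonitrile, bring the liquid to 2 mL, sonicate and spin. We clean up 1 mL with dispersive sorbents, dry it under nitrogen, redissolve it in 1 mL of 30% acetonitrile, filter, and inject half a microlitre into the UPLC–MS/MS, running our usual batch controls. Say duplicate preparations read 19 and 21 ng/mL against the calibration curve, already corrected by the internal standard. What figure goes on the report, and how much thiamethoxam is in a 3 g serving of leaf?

I start with what the detector measures: ions with thiamethoxam's retention time and mass transitions, relative to the labelled standard. The duplicates average 20 ng/mL. Drying 1 mL and redissolving it in 1 mL leaves the concentration unchanged, so the 2 mL extract represents 40 ng from 0.5 g of leaf. The injection volume does not enter the calculation.

Could I see that signal with no thiamethoxam in the tea? Contaminated reagents, labware or carryover could produce it, and the internal standard would not correct for that. But even a tenth of the result would require about 4 ng per preparation, or 2 ng/mL in the vial. That is much more than I would expect from clean reagents, and a procedural blank among the usual controls would reveal it. A tea component is also unlikely to match both retention time and qualifier ion ratio, while ion suppression should affect analyte and label alike.

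Could some residue be hidden? The label corrects for losses during cleanup, but not for residue that never leaves the leaf. Dry tea is normally wetted first because acetonitrile alone can extract aged residues incompletely. Grinding, an hour's soak and sonication help, but spike recovery cannot prove completeness. Any bias would be downward, so I would compare a prewetted portion if the method has not been validated on incurred residues or the result is near a decision limit. These readings give me no basis for a correction factor.

With the batch controls passing, I would report 80 ng/g, or 0.080 mg/kg, of leaf as received by this method, from duplicates of 76 and 84 ng/g. That corresponds to 240 ng, or 0.24 µg, in a 3 g serving of leaf. The amount drunk depends on transfer during brewing.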